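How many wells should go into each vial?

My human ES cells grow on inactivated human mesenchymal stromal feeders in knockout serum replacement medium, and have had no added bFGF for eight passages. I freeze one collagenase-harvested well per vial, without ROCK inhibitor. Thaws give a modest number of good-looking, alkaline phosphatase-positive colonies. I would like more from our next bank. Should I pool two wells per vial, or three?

Before using more wells, try breaking one down to single cells. Pooling spends extra culture without improving the return on each well. The familiar warning against dissociation concerns survival per cell, yet on human mesenchymal feeders without bFGF, a single-cell vial can outyield a clump vial even without ROCK inhibitor.

For a six-well plate, wash with PBS and give each well 1 ml of Accutase at 37°C. Look for easy dispersal at around nine minutes. Triturate gently, dilute with about 4 ml of medium, strain and count. Centrifuge at about 200 × g for five minutes, then use your normal DMSO freeze. Keep bFGF out when you thaw onto new mesenchymal feeders, as it works against single-cell recovery on them.

There isn't enough evidence to quote a fold improvement, or to extend this to other culture systems. Measure yours by thawing matched vials of each kind into triplicate wells. Around day 12, divide the mean number of undifferentiated, stained colonies by the fraction of the original well seeded in each. Check markers and karyotype too, because dissociation can favor abnormal clones.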